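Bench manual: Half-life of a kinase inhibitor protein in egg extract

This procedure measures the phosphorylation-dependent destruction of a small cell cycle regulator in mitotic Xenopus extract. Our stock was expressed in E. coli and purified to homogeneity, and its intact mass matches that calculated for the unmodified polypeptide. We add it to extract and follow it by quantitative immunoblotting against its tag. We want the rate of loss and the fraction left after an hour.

Add this stock directly to the extract. Extra preparation matters when a substrate is translated in reticulocyte lysate, whose kinases can phosphorylate it beforehand. That head start can carry some proteins more quickly to a hyperphosphorylated form that resists destruction, and it calls for a parallel portion treated with bead-bound alkaline phosphatase and then desalted. This protein has never been in lysate, and its mass shows that it carries no phosphate. There is nothing for a phosphatase to remove.

1. Thaw the stock on ice and spin it briefly, because aggregates could persist and resemble a stable fraction.
2. Prepare mitotic extract, mitotic extract with proteasome inhibitor, and interphase extract. The last two show whether loss depends on the proteasome and on cell cycle state.
3. Keep calcium and EGTA the same across the mitotic reactions. Calcium too low to trigger cyclin B destruction can still accelerate the loss of a substrate.
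4. Add 2 µL of protein to 18 µL of extract at 25°C. The small volume avoids diluting the extract much.
5. Take 2 µL into SDS sample buffer immediately and at intervals through an hour. The buffer stops the reaction.
6. Blot the samples beside a dilution series of the stock to confirm that detection is linear. If bands shift, treat immunoprecipitated protein with lambda phosphatase to check that phosphorylation is responsible.
7. Calculate the fraction remaining as the signal in all forms divided by that sum at time zero. Counting only the starting band would confuse modification with destruction.
8. Repeat with independent extracts, since their activity varies even when the substrate is pure.

Report both the rate and the final level. Any slow band that appears was generated in the extract from unmodified protein, so include it in the result as part of the substrate's behavior in this assay.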